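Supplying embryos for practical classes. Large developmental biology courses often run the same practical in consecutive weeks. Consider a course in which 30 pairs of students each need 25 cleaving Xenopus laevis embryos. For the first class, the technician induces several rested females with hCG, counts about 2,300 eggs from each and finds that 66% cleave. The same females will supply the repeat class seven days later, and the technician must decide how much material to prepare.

Since oocytes grow slowly, one might expect the repeat class to receive fewer eggs of normal quality. In fact, the ovary contains oocytes at all stages, and a second ovulation after one week is about as large as the first. Any shortage is more likely to appear at fertilisation.

For a target of E embryos and a first-week cleavage proportion p, inseminate E / (0.65 × p) eggs. Here, 750 / (0.65 × 0.66) is about 1,750 eggs, compared with about 1,140 for the first class. The technician therefore needs roughly half as many dishes again. If every egg were already being used, more females would be required instead.

Clutches should come from several animals and be kept apart, since any one may fail. Scoring cleavage early leaves time to fertilise more.

The multiplier is a cautious estimate with weaker support than the unchanged yield, particularly where starting fertilisation is high. A course can check it by comparing mean cleavage between the two weeks over several cycles. The schedule requires ethical approval and is followed by three months of rest.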